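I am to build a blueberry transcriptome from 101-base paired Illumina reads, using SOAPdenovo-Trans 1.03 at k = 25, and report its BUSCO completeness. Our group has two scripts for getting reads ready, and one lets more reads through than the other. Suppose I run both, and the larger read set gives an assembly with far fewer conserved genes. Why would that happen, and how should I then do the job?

I should expect exactly that if one script trims lightly with Skewer and the other strictly with Trimmomatic. With these reads and settings, the light treatment costs about half the BUSCO recovery, in diploid and tetraploid blueberry alike. Counting surviving reads would point me to the wrong script.

The reason is unsettled. Poor bases left on the reads might disrupt the assembler's graph, or the two programs might differ in how they remove adapters. My procedure works in either case.

First, I will run Rcorrector on the raw reads with default settings. That generally helps completeness, but I still have to trim. I will save the originals for any variant analysis, since correction may hide real variants.

Next comes the step that counts most, which is Trimmomatic with adapter clipping, then SLIDINGWINDOW:4:15, then MINLEN:30. Q15 does the job in this combination, though it has not been shown to be the best threshold.

Then I will assemble what survives and run BUSCO. Losing close to a quarter of the reads is no reason to relax anything.

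If I need more genes, I can add libraries. Pooling reads can lose some genes, and merging separate assemblies can leave more redundancy, so I would score both routes on the same libraries.

I should also question the assembler. Trinity and Trans-ABySS are well ahead at k = 25, and light trimming usually makes them slightly more complete, although strict trimming improves most other quality measures. But SOAPdenovo-Trans on strictly filtered reads can catch or overtake Trinity at k = 21 or with multiple k-mers, the latter sometimes at a cost in contiguity and accuracy.

I will therefore run those two settings beside Trinity before choosing. Trinity gets lightly trimmed reads, and every SOAPdenovo-Trans run gets the corrected, strictly trimmed set.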